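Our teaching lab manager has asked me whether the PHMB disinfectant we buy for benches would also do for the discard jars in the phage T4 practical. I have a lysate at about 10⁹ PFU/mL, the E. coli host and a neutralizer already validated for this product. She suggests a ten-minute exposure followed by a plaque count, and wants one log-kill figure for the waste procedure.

What would a missing plaque mean here? PHMB can gather live phages into clumps, and a clump of a hundred plates as one, imitating two logs of kill. The neutralizer validation cannot reveal that, since its phage never meets active disinfectant. Evidence for clumping covers few phages, so I must check ours.

I need a time course. I'll run three independent trials in spent broth, at several strengths including the label dose, beside a water control. Samples taken beforehand and at 2, 10, 20 and 30 minutes go straight into neutralizer, diluted 50-fold. I'll plate successive tenfold dilutions beyond the first expected blank and calculate each separately: PFU/mL = plaques × 50 ÷ (mL plated × dilution).

Counts should drop tenfold per step, and titers should never climb with time beyond the control's scatter. If either expectation repeatedly fails, I'll write "not quantifiable, aggregation suspected" and give the highest well-supported titer from ten minutes onward as minimum survival. Otherwise she gets log₁₀(control ÷ treated), labeled a PFU reduction, because stable clumps could pass unnoticed without electron microscopy.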